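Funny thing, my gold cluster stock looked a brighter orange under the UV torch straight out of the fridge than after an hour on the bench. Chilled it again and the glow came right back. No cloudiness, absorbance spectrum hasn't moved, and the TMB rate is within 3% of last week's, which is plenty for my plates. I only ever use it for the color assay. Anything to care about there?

No, that's normal for gold clusters. They glow more brightly when cold because the ligand shell moves less, so less of the absorbed energy is lost as heat and more comes out as light. Warming simply reverses that.

The glow coming straight back, along with the clear solution, unchanged spectrum and steady TMB rate, says your stock is fine. Keep storing it in the dark in the fridge and carry on with your plates. Just let the day's aliquot and reagents reach room temperature first, since the TMB rate also depends on temperature.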